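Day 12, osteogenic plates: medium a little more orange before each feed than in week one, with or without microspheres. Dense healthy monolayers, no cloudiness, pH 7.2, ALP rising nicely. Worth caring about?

No, that's normal. By day 12 you have many more cells producing lactate and carbon dioxide, so the phenol red turns a little more orange between feeds. A pH of 7.2 in spent medium is fine, and the same colour without microspheres means they aren't driving it.

Keep your usual feeding schedule. If the medium starts turning yellow within a day or falls below about pH 7.0, add more volume or feed more often, since acidity hinders mineralisation. Pipette gently down the wall from here on, because dense osteogenic monolayers peel easily.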